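Dear student,

A macrophage staining panel is meant to tell an immunologist which cells have entered a tissue. In inflamed mouse skin, however, cells that probably have a different ancestry can satisfy several of its criteria together. Unless an extra stain separates them, their protective effects are attributed to macrophages.

Archaeologists use sterols and bile acids to decide who left a piece of ancient dung. A human profile can accompany plentiful dog DNA, perhaps because dogs scavenged human meals or waste, so a canine diet may be recorded as ours. In both fields, whatever passes the entrance test has its habits written into the group's description.

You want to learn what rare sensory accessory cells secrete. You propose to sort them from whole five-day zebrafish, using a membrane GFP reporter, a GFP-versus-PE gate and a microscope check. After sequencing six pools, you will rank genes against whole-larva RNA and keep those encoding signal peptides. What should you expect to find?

Your entrance test is also being offered to a very mixed crowd, and any unintended entrant will bring its products along. The gate corresponds to the staining panel, and secretion to the borrowed function. Digestive cells may get through by autofluorescence or slight reporter expression, and either could look green under the microscope. Pancreatic enzyme transcripts are so plentiful and so restricted that a minority of cells can lift them above both your genes and the stress response. Since the enzymes are secreted, your filter would keep them, and you might conclude that sensory cells release proteases.

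Be prepared, then, for pancreas at the top and real candidates a hundred places down. Test a pilot sort for elastase, trypsin and chymotrypsinogen, and if they are enriched, start from eviscerated larvae. Use known accessory cell markers to set your search depth. Before assigning any secreted product, locate its transcript by in situ hybridization, because qPCR on sorted RNA would repeat the contamination.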